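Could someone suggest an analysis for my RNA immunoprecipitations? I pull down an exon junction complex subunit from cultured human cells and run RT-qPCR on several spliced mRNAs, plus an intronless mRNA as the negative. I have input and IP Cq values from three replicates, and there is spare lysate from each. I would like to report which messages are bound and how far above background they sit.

Give each amplicon its own background by adding a matched control IP. Intronless mRNAs as a class crosslink weakly to eIF4A3 and Casc3, so your negative may carry real signal. If it sits threefold above background, dividing by it shrinks every enrichment about threefold.

1. Split the spare lysate into input, specific IP, and an IP with an equal amount of matched IgG.
2. Measure every amplicon in all three. Treat two or three intronless mRNAs as test transcripts, with no-RT controls.
3. Calculate percent input = 100 × f × 2^(Cq_input − Cq_IP), where f is input volume divided by lysate volume per IP.
4. Divide specific recovery by IgG recovery for each amplicon. Report both recoveries and analyze log ratios across replicates. Where IgG is below the quantification limit, substitute that limit and report a lower bound.

Labs have had mixed results, and your particular reference may be fine. Accept it as a negative only if its recovery is near IgG and does not fall after confirmed depletion of the subunit.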